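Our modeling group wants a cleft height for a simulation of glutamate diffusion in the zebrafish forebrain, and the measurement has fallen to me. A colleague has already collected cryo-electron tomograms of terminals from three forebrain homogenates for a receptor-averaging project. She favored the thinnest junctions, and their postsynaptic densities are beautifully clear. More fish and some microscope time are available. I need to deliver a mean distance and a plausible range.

These images arise when homogenization tears a terminal away with part of its partner attached. Sometimes the postsynaptic membrane closes into a compartment, giving a synaptoneurosome. Sometimes it remains an open patch, giving a synaptosome. A patch can keep its density and still sit about 30% too far away, around 40 nm instead of just over 30 nm, while sealed compartments stay near intact spacing. Choosing thin junctions probably favored patches, so a simple average could inflate the simulated cleft volume.

Here is my plan.

1. I will provisionally expect open junctions to be wider and more variable than intact ones. The evidence is slim and comes from rat terminals in low-salt sucrose with EDTA, so I must test it in fish.
2. Most importantly, I will trace every postsynaptic membrane through its volume and assign it to sealed, open or uncertain before taking any distances. Density quality will play no part in that decision.
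3. If sealed examples are scarce, I will collect both kinds from fresh homogenates. Spinning at 800 g for 10 minutes leaves both in the supernatant, matched for age, buffer and imaging.
4. I will summarize each kind on its own. A combined mean would be roughly 32 + 8f nm for an open fraction f, if fish resemble rats, and would partly reflect our choice of targets.
5. I will work out the open-minus-sealed difference for each homogenate and see whether it recurs. Then I will check sealed junctions against intact forebrain synapses. Should both isolated kinds differ from those, I will look into buffers, tissue source and measurement settings.
6. I will give the modelers the intact mean and spread, or the sealed values if they pass. They need the gap between facing surfaces, which is about 4–5 nm less than the distance between bilayer centers.

My colleague can still use the open junctions for receptor averaging.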